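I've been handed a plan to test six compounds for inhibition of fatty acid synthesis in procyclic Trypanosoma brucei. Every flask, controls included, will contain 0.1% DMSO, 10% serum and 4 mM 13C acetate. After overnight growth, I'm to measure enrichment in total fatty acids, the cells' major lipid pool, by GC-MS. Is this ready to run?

The obvious worry is a solvent effect, but DMSO is matched throughout. What holds my attention is that the readout covers an entire pool, while the treatment acts only on its newest portion. When most of a sample cannot respond, even a drastic local change barely moves the total. Thawed cartilage microtissues can lose their whole surface layer and still score as largely viable, because the interior holds most of the cells.

My unresponsive interior is the fatty acid that was already present or comes from serum. Untreated cells could give so little signal that inhibition has nothing to reduce, and I'd discard working compounds.

Under these conditions, total fatty acids do stay at 13C background while endogenous sterols become enriched, even though acetate enters both about equally. The greater bulk of fatty acid is the probable explanation. I'll rewrite the plan around radiolabel, with 10^8 cells, 5 ml, 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours. Then I'll transesterify, isolate the methyl esters by thin-layer chromatography, and compare counts per cell with the solvent control.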